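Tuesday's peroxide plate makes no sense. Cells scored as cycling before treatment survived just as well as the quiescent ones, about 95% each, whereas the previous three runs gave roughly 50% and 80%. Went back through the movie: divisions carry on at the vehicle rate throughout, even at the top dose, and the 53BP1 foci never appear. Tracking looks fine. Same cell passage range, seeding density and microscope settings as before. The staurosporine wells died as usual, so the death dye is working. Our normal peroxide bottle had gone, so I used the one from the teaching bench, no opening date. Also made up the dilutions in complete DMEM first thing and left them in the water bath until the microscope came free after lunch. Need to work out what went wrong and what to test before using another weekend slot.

The cells almost certainly received little or no peroxide. Normal divisions and no 53BP1 foci at the top dose mean the treatment failed, so this plate says nothing about quiescence and doesn't undermine the earlier three runs.

There are two likely causes, and both may apply:

- The dilutions decayed in the medium. This is my best bet, because pyruvate, present at 1 mM in many DMEM formulations, destroys peroxide within minutes, and serum adds to the loss. Hours at 37°C could remove essentially all of it. Dilute in water or PBS and add to the cells immediately.
- The teaching bottle was weak. It may have decomposed, or it may be 3% where the usual stock was 30%. Check the label, then get a new bottle, date it and keep it cold and dark.

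The quickest check is absorbance at 240 nm, using a quartz cuvette and a water blank. With an extinction coefficient of 43.6 per molar per centimeter, a 1:1,000 dilution of 30% stock should read about 0.43. A normal reading clears the bottle and points to the medium. Peroxide strips can also compare fresh and aged dilutions.

Before booking the weekend, run one small plate at the usual density and top dose with these conditions:

- Vehicle gives the baseline.
- New stock, freshly diluted, should restore the response.
- Teaching stock, freshly diluted, tests the bottle.
- New stock held in warm complete DMEM for Tuesday's delay tests the handling.

Score 53BP1 foci at about an hour and death the next morning. Go ahead once fresh peroxide gives foci and roughly the earlier level of killing.

If fresh, verified stock also fails, check the dilution arithmetic and whether the medium's pyruvate content or serum lot has changed, then repeat a short dose response. For the real run, keep the medium and well volume as in the successful experiments, and make the dilutions only once the plate is on the microscope.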